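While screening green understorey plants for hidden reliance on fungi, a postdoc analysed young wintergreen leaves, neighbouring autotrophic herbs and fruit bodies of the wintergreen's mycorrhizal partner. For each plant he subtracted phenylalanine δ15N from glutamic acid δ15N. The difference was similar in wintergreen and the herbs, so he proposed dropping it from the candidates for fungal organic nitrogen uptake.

Keep it for now, because equal differences can hide two elevated values. A plant drawing on fungi inherits their already high glutamic acid, then enriches phenylalanine by perhaps 10‰ or more.

For each compound, he needs wintergreen minus the local herb mean, and wintergreen minus fungus. Look for both to exceed the herbs beyond reference variation, with phenylalanine rising further above the fungus. That would support uptake without measuring dependence. Application to green plants is preliminary, so he should also compare bulk isotopes and nitrogen concentration.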